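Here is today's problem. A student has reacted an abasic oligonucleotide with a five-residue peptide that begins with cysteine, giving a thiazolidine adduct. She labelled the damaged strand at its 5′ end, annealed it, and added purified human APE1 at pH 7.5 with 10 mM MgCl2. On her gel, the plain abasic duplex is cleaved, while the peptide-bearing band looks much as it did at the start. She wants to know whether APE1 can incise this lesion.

You may be tempted to add more enzyme, but in that buffer even micromolar APE1 barely touches such an adduct. She needs nucleotide incision conditions, and above all she needs less magnesium. Raising the pH only slows this reaction, whereas 10 mM magnesium essentially shuts it off.

So have her make two buffers. One is 20 mM HEPES-NaOH pH 7.5 with 10 mM MgCl2, and the other is 30 mM HEPES-NaOH pH 6.8 with 0.1 mM MgCl2. Both get 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA. Add up the EDTA in her stocks, because a little carryover can swallow that magnesium.

For each 10 µl reaction, she anneals 60 fmol of labelled strand to 200 fmol of complement for ten minutes at 4°C. She does this at the last moment, since duplexes lose the adduct faster. Then she titrates APE1 from 0.1 to about 600 nM at 30°C, sampling at 0, 5, 10, 20, 30 and 40 minutes. Expect a plateau near 10–20 nM. Past that, give it more time.

What should she measure on her 20% urea gel? She should measure the adduct band as a fraction of the lane, because contaminating abasic DNA yields the same labelled product. Plot ln(fraction remaining) against time. The slope is −k, and the half-life is 0.693/k. Fit any fast opening phase separately, and expect a later half-life of around a quarter of an hour.

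Her controls are low-magnesium buffer without enzyme, enzyme with 10 mM EDTA replacing magnesium, and abasic and undamaged duplexes. Finally, she repeats with a 3′ label. True incision leaves the peptide on the downstream fragment, which runs behind the ordinary abasic product. A paused exonuclease won't give you that.

Adduct loss beyond the controls, plus that fragment, means a substrate. She may say "resistant" only if both buffers fail with excess enzyme and long incubation while the abasic control is cut. Either verdict must name the buffer, and neither tells us what cells do.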